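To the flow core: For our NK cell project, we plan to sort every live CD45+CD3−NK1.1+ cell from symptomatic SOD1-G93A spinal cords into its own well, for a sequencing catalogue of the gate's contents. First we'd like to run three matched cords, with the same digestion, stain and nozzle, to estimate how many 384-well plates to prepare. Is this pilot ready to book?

Your selection relies on a single identity marker in diseased tissue, where other lineages can share it and be mistaken for the intended one. Astrocyte-selecting beads, for example, also collect myelin-lineage cells from young mouse brain, probably through a shared antigen. In your model, microglia and macrophages can be NK1.1-positive. The evidence across labs is mixed, so a claim about NK numbers would need a lineage check.

However, the error only arises when the count is assigned to a cell type. You are asking how many wells the gate will fill, and a microglial cell occupies one well just as an NK cell does. Book the pilot as written, divide the gated events per cord by your usable wells per plate, and round up.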